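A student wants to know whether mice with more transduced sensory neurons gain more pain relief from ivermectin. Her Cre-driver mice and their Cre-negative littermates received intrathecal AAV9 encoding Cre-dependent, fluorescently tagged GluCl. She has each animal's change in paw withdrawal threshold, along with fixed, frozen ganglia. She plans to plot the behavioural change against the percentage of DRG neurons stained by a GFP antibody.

1. Why might her plot mislead? Tagged channel protein can be too sparse for reliable antibody scoring, so missed neurons could weaken a real correlation.

2. What should she plot instead? She should use the percentage of neurons containing tag mRNA, detected by amplified in situ hybridisation. Positives must exceed the mean plus two standard deviations of background in identically treated negative-probe sections.

3. What must she check before crediting the targeted neurons? She should score the injected Cre-negative littermates likewise, because they reveal expression that escapes Cre control.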